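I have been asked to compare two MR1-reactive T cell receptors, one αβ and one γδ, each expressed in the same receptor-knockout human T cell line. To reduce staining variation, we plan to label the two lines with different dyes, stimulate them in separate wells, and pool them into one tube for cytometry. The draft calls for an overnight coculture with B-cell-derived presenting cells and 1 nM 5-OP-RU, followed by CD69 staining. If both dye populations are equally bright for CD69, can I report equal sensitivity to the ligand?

I should read CD69 at about 4 hours across a ligand titration, with an anti-CD3 control stopped at the same time. In transduced T cell lines, MR1-reactive receptors that differ about tenfold in early sensitivity can give equal CD69 after a night at one dose. Pooling makes the staining more uniform, but the cells would already match before they reached the tube.

The early gap is a real difference in receptor signalling, which also shows in CD3ζ phosphorylation within minutes. Why it closes is unsettled. CD69 might build to a plateau, or a saturating dose might hide the gap. An early titration works either way, so this is what I need to do.

1. I will check surface CD3 and MR1 tetramer binding on both lines, then label them with their dyes.
2. I will treat the presenting cells with 5-OP-RU in a series from 0.0001 to 1 nM.
3. I will combine 100,000 T cells with 50,000 presenting cells per well, in triplicate, for 4 hours. The knockout parent will be my negative control.
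4. Alongside, I will put 250,000 T cells per well on anti-CD3 for the same 4 hours. That plate needs coating overnight at 4 °C with OKT3 at 1:100, then three washes. The antibody bypasses ligand recognition, so similar responses will exclude a general signalling defect.
5. At harvest, I will pool matching wells, wash in PBS, and stain for CD20, CD69 and CD3ε, each at 1:300. I will gate on live, single, CD20-negative cells and separate the lines by dye.
6. I will plot CD69 mean fluorescence intensity against dose and find the dose each line needs to reach the same intensity.

I am keeping the dyes, booking the cytometer for the afternoon of the coculture, and reporting the ratio of those two doses at 4 hours.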